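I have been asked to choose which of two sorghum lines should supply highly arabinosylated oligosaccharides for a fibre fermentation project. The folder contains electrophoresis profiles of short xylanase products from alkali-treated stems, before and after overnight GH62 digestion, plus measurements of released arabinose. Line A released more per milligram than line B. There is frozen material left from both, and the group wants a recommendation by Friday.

Choosing A assumes that release tracks content. But GH62 can leave an arabinose in place when the xylose next door holds arabinose or glucuronic acid, and an overnight incubation need not overcome that. If B has its side chains bunched together, it could contain more arabinose while releasing less. My ranking could be backwards, so the essential addition is a digest with GH51, which can remove those residues.

First, I will list what is known about each major fragment's side chains, covering linkage, caps and both neighbouring xyloses. Wherever a neighbour is decorated, I will expect little or no release by GH62.

Second, I need to try our enzymes on known isolated and adjacent substitutions. The evidence covers very few enzymes, and other groups have had mixed results.

Third, I will split each line's material into equal untreated, GH62 and GH51 aliquots. An isolated-arabinose control goes alongside, so that I cannot mistake dead enzyme for resistance.

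Fourth, I will measure free arabinose and compare peaks with the untreated profile, since mobility will not give me sugar counts. Peaks moved by both enzymes probably carry isolated arabinose, and those moved only by GH51 probably carry crowded arabinose. Peaks moved by neither may lack arabinose or have it capped. For those I will use a GH3 xylosidase known to remove xylose caps and repeat the digests, bearing in mind that crowding might stop GH3 too.

Fifth, I will match fully debranched products to linear standards. Acidic fragments also need their acid removed, and GH115 can itself be blocked by an adjacent arabinose. The peaks that decide the ranking will go for tandem mass spectrometry or NMR, particularly as these rules do not cover doubly substituted xyloses.

If the controls behave, I will rank the lines on GH51 release per milligram. If enough material remains unexplained to reverse the order, Friday's recommendation will be provisional.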